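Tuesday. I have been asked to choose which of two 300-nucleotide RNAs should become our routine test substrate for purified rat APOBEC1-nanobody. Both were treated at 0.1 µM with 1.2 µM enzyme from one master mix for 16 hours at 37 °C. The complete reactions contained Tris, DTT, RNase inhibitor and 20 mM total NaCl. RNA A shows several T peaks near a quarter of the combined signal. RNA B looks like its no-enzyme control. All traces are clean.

My first question is whether B had a fair chance. This purified enzyme can give a misleading blank when NaCl reaches about 75 mM, often through protein storage buffer, or when the reaction sits at 25 °C. That is why cold saline can hold it off during targeting. Labs disagree somewhat about those limits, so I would check them with a salt series before moving to a saltier buffer.

Here, though, the complete reactions held 20 mM NaCl and stayed at 37 °C. A was also edited by the same master mix. Neither salt nor cooling explains the difference, and I can read the traces at face value.

I will calculate T/(C+T) at each cytosine on the sense strand and compare it with the no-enzyme control. About 25% is a healthy yield, so A becomes our substrate, with the conditions unchanged. B may have fewer unpaired cytosines after A or U. I will record it as below detection, since Sanger sequencing misses editing under roughly 5–10%.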